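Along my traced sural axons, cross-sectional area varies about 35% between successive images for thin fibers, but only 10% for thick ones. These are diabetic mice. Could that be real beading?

It could be, but measurement noise is likelier, because the same boundary error matters more in a small profile. A 0.1 µm error in radius changes area by about 40% in a 1 µm axon and 10% in a 4 µm one, which is very close to your pattern.

The quickest check is to plot area against distance for about 20 thin axons and their neighbors.

- Jumps lasting one image suggest segmentation noise. Rephotograph and retrace the same section several times. If the scatter approaches 35%, switch to 100x oil at 0.1 µm per pixel or finer.
- Neighbors changing together point to focus, staining or compression. Normalize the intensity, and reimage or exclude poor sections.
- Larger, elongated profiles at bends indicate oblique cuts, so use the minor axis diameter.
- Narrowing where the myelin disappears suggests normal nodes, which are more frequent along thin fibers. Exclude these and their paranodes.
- Smooth swellings that span several images and survive remeasurement are plausible beads, although beads shorter than your image spacing could appear only once.

Diabetes can affect small fibers, so compare with nondiabetic controls, blind and matched for axon diameter, treating each mouse as one replicate. Variation beyond both the controls and your repeat measurements would support beading. For axons around 1 µm or smaller, confirm it with serial electron microscopy.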